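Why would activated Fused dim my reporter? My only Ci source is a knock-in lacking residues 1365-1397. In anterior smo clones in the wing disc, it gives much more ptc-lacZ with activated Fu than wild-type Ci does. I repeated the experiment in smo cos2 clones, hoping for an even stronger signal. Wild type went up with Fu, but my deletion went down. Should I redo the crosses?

Your crosses are probably fine, since the wild-type rise shows that Fu works. Your deletion removes the Fu site S1382. Without Cos2, Fu stimulates intact Ci but fails to stimulate, and often inhibits, variants missing a site cluster, even hyperactive ones. Cos2 probably helps Fu use the remaining sites. Report the Fu effect separately for each background: subtract activity without Fu from activity with it, both normalized to wild-type borders, and test two-sided. Evidence for this inhibition is limited, so stain full-length Ci to check abundance and confirm with point mutants.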